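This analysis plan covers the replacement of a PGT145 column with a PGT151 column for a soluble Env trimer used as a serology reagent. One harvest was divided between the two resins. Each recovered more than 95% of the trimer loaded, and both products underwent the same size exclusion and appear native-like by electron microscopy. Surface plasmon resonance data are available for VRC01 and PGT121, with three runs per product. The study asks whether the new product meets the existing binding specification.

A hasty comparison of raw responses could mistake unequal chip loading for a difference between products, so responses will be expressed per unit of captured trimer.

A change of column can also cause real shifts at distant epitopes. That problem arises when an antibody retains only some glycoforms of a heavily glycosylated antigen, leaving a population with different binding properties. Here each resin recovered more than 95% of the same starting trimer, so the two products contain essentially the same molecules. Routine lot comparison is appropriate, and a third reference column or site-specific glycan analysis is unnecessary.

The analysis will proceed as follows:

1. The analyst will subtract the reference channel and buffer injections from each sensorgram.
2. Cycles will be excluded only under the existing rules for drift, injection faults and capture outside the target range. Every exclusion will be listed.
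3. The response at the end of association will be divided by the captured trimer response, and products will be compared at equal antibody concentrations.
4. For each antibody, the ratio of new to old product will be calculated within each run. The geometric mean will be reported with its confidence interval, which describes assay precision for this harvest.
5. Dissociation will be compared separately. Where it is too slow to fit reliably, the report will give an upper limit on the rate.
6. The new product will pass if both intervals fall within the established acceptance range and dissociation meets the specification. An interval that crosses a limit will be treated as inconclusive and handled under the usual retest procedure.

If the product passes, the PGT151 column will enter routine use. Recovery will remain part of each batch record, and the conclusion will apply to this construct and production process.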